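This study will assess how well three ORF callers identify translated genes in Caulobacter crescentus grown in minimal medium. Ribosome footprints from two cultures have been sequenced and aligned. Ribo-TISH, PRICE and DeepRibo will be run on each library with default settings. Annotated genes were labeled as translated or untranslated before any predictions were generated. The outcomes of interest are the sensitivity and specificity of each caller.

**Primary outcome.** A gene will count as recovered only if one same-strand prediction covers at least 70% of its coding region and that region covers at least 70% of the prediction. Sensitivity will be the output of `bedtools intersect -u -s -f 0.7 -r -a translated_cds.bed -b predicted.bed | wc -l` divided by the number of translated genes.

**Rationale.** Some callers, particularly Ribo-TISH, mainly return short internal fragments of bacterial genes. Because in-frame fragments retain the gene's stop codon, neither stop identity nor simple overlap demonstrates recovery.

**Truncation check.** As 70% is not an established optimum, results at 1% and 90% will also be reported for each library. A steep decline will prompt browser review of genes matched only at 1%, to identify nested calls or overlapping neighbors.

**Specificity.** We will report the proportion of untranslated genes left unmatched under the same rule. Predictions outside labeled genes will not be scored.

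**Scope.** Without initiation-site data, we will draw no conclusions about exact starts or whether internal ORFs are real.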